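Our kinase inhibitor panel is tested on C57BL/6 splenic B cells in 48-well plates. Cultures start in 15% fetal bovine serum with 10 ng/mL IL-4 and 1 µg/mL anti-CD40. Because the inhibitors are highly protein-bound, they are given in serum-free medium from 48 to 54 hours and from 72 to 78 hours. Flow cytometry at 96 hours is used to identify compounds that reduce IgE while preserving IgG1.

1. Prepare dosing medium with 5 ng/mL IL-4, 0.5 µg/mL anti-CD40, the usual 2-mercaptoethanol and 100 ng/mL dexamethasone. The steroid replaces serum glucocorticoids without adding protein. Omitting it lowers IgE and spares IgG1, which mimics the very profile we seek.
2. Before screening, split each spleen's cells among uninterrupted serum, steroid-free dosing medium and several steroid concentrations, because 100 ng/mL is effective but unoptimized. Match solvent and washes so that handling cannot explain differences.
3. Wash after each window and return cells to complete medium, which supplies its own glucocorticoids.
4. At harvest, apply 0.1% trypsin for one minute, quench with cold serum, fix and stain intracellularly for both isotypes. Trypsin removes receptor-bound IgE that would make unswitched cells look positive.
5. Divide the IgE percentage gained with steroid by the percentage lost without it, both in percentage points. Adopt the concentration giving about one, since more can overshoot.
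6. Use that concentration in every inhibitor and vehicle well. Retest hits with and without steroid, because some compounds, including IκB kinase inhibitors, block its contribution.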